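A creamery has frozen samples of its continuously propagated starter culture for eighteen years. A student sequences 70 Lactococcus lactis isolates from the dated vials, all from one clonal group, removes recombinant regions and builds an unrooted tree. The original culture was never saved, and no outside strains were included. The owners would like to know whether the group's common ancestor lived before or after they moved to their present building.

**Question 1. The student proposes to accept the root with the best root-to-tip regression and date the tree in TreeTime. Why is this risky?**

The isolates share ancestry, which regression ignores, so even a high R² can accompany a misplaced root. Some branches are then assigned too much or too little time for their substitutions. Using rtt before node.dating has the same weakness. As a rough expectation, a fifth to two fifths of these analyses fail diagnostics despite a correct clock model. Knowing the true rate does not cure this, whereas knowing the true root makes failure rare.

**Question 2. What should she do instead?**

She should use regression just to look for temporal signal, and then infer the root as part of dating, in BactDating, treedater or LSD with root search enabled. This is the choice that counts most, bringing failures down to about one in twenty or fewer. For example, she can multiply per-site branch lengths by the number of sites and call `bactdate(tree, dates, model="poisson", updateRoot=TRUE)`. These frequencies have support only from idealised simulations and do not measure error in years, so her own fit needs testing.

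**Question 3. How should she test it?**

She first performs a posterior predictive check in DiagnoDating, generating substitutions on the dated tree. She compares four simulated summaries with the real ones, controlling the false discovery rate: branch-length mean, variance and maximum, and the proportion of length that is internal.

She then takes posterior trees, as point estimates yield underdispersed residuals. With F the Poisson cumulative distribution of mean rate × duration, and l a branch's substitution count, she draws u uniformly between F(l−1) and F(l). She applies the Anderson-Darling test to qnorm(u) against N(0,1) in each tree and reports the median p-value.

Values under 0.05 call for examining extreme branches and considering rate differences, missed recombination, subpopulations or weak signal. Higher values do not establish that the date is correct.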